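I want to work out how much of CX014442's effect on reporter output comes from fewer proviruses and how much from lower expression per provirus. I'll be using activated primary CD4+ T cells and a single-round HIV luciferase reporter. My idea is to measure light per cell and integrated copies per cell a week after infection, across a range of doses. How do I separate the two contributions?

Most people would call the day 7 drop in copies blocked integration and assign the rest to silencing. But untreated copies tumble between days 3 and 7 in these cells, while copies above the drug's IC50 stay constant. Your late comparison would credit the drug with less integration inhibition than an early one.

Collect DNA and luciferase samples on both days. Run nested Alu-LTR qPCR with CCR5 normalization, using uninfected cells and reactions without Alu primers to correct background. For each day, let I be treated copies per cell divided by vehicle, and L be the same fraction for light. Then L ÷ I estimates relative output per provirus.

Also divide late by early copies in replicates of vehicle and every dose. Unequal ratios mean that day 7 cannot represent initial integration. They don't prove that expressing cells were outgrown, likely as that is. Equal ratios with signals above background make either day usable for I.

Report both curves and base your split on day 3, as a working estimate whose accuracy remains unverified.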